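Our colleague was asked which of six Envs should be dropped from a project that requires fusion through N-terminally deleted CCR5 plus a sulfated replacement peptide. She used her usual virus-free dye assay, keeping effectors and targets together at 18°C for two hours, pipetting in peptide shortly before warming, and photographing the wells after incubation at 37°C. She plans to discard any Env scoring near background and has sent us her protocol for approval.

This schedule could discard usable Envs. Engagement of deleted CCR5 appears to take hours and to require bound peptide, so her peptide-free wait does not advance it. That receptor also engages poorly at 18°C. She should add 200 μM peptide when mixing the cells, hold for two hours at the warmest temperature that blocks their fusion (about 27°C), then give two hours at 37°C without washing. Only intact CCR5 belongs at 18°C. Because the timing evidence is narrow, she should run both schedules before dropping anything.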